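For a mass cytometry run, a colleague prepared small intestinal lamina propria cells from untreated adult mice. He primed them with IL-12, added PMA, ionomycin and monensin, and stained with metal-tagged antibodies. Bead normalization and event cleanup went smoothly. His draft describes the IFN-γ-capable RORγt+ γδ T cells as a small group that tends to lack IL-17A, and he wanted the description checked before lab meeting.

Our review traced a possible bias to the culture step, which affects metal and fluorescent readouts alike. In these cells, IL-12 brings out IFN-γ single producers about as well as IL-23 does, but brings out fewer cells making IL-17A and IFN-γ together. Both the group's small size and its apparent lack of IL-17A could therefore reflect his choice of cytokine. Dropping priming would leave almost no IFN-γ to measure.

We asked him to divide a new preparation between mouse IL-23 at 40 ng/mL and IL-12 at 20 ng/mL. After 3 hours at 37°C in complete medium with no transport inhibitor, both wells should receive PMA (50 ng/mL), ionomycin (750 ng/mL) and GolgiStop (1 µL/mL) for 3.5 more hours. He should also run unprimed and monensin-only controls.

The revised figure should show double producers, IFN-γ single producers and their sum as percentages of live RORγt+ γδ T cells, with monensin-only background removed and each stimulus labelled. The difference between the cytokines has not been widely tested, so his paired wells should establish its size.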